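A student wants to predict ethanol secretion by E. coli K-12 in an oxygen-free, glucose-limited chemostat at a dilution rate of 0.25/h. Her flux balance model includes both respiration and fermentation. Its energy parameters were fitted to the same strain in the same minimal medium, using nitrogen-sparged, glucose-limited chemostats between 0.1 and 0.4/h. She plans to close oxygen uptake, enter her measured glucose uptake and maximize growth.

**1. When does closing oxygen uptake call for new ATP maintenance values?**

They need replacing when they were fitted aerobically. Total maintenance is about 70 mmol ATP/gDW/h in fast aerobic growth, but about 20 anaerobically, where it barely depends on growth rate.

**2. Does she need new values?**

No. Hers came from nitrogen-sparged cultures with matching strain, medium and limitation, so they already describe fermentation. She should proceed as planned.

**3. What should she check?**

Maintenance findings differ between laboratories, so she should compare predicted ethanol secretion with a measurement from her chemostat.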